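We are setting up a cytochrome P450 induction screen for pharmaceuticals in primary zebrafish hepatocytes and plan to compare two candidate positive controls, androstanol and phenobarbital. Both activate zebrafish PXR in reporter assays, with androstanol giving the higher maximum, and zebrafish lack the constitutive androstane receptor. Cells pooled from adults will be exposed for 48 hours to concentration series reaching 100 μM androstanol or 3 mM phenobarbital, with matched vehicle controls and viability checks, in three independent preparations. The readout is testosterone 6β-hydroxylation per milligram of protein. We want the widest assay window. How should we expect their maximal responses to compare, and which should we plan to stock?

The reporter results suggest that androstanol should give the larger response. Without the constitutive androstane receptor, phenobarbital loses its familiar mammalian route of induction, and androstanol's inverse agonism at that receptor is irrelevant. Both should therefore act largely through PXR. However, a reporter maximum measures receptor activation, whereas this screen measures enzyme activity after two days in metabolically competent cells.

That difference matters first for exposure. Androstanol is a poorly soluble steroid with a hydroxyl group available for conjugation, so hepatocytes may clear much of it well before 48 hours, and solubility limits how far a higher dose can compensate. Phenobarbital is comparatively soluble and slowly metabolized, and millimolar concentrations should persist throughout. A weaker but sustained stimulus can produce more enzyme than a stronger, transient one.

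It also matters for the readout. Androstanol resembles testosterone, and any retained in cell membranes could compete for the induced enzyme, masking induction at the highest doses. Phenobarbital should wash out more readily. Thus either extensive clearance or substantial retention of androstanol could narrow its window, and neither would show in the vehicle controls.

The main risk on the other side is toxicity from 3 mM phenobarbital, but the viability checks and concentration series will identify a usable maximum. Variation between cell pools is handled by comparing both compounds within each of the three preparations.

Stocking androstanol on its reporter ranking therefore risks choosing the narrower window. Phenobarbital seems more likely to give the larger maximal increase in 6β-hydroxylation, although this rests on inferred steroid handling in these cells, and the size of the difference cannot be predicted. The plan should be to stock phenobarbital, washing the cells before adding testosterone and placing the bulk order only after the planned comparison confirms the ranking.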